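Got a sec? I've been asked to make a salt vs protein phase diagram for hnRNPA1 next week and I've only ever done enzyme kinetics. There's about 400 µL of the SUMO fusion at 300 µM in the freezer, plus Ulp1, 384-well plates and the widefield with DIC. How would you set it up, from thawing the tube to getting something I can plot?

I'd run six protein concentrations (2.5, 5, 10, 20, 30 and 40 µM) against five NaCl concentrations (50, 75, 100, 150 and 300 mM). At 20 µL per well, that uses about 36 µL of stock, leaving plenty for a pilot and three repeats. Check the storage buffer first, because its salt counts and may rule out your lowest-salt, highest-protein wells.

Thaw quickly, spin for 10 minutes at top speed, measure A280, and snap-freeze spare aliquots. Test Ulp1 at about 1:50 molar at both salt extremes, using a gel to find when cleavage finishes.

In a glass-bottom plate, combine buffer (20 mM HEPES pH 7.5, 1 mM DTT), salt and protein, then add Ulp1 last. Include a well without Ulp1. Seal and wait a fixed time, typically an hour, at a steady temperature, since cooling promotes droplets.

Take three DIC fields per well at 40x, focusing near the glass where droplets settle. Round objects that fuse count as droplets, while irregular clumps get scored separately. Droplets can sometimes lag hours behind cleavage, so reimage the sealed pilot next morning, and lengthen the wait for all wells if more have droplets. If the pilot is still all clear, go higher in protein or add 10% Ficoll throughout.

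Plot protein against final salt, with filled circles for droplets and open ones for clear wells. Draw the boundary between them and add finer steps there in your repeats.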